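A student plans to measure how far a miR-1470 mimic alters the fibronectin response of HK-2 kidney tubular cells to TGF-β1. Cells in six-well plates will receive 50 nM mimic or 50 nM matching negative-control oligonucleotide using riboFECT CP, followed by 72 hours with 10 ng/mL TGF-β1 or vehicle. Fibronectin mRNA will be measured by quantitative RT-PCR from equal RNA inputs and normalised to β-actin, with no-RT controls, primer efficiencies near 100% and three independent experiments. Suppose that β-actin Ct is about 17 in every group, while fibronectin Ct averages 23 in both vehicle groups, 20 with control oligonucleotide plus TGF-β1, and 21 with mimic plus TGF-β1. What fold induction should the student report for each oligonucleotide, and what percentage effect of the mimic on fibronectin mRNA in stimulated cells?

With primer efficiencies near 100%, each cycle represents a twofold difference in template, so the 2^(−ΔΔCt) method applies. TGF-β1 can remodel the cytoskeleton, which makes it sensible to check that β-actin is a stable reference. Here its Ct stays at about 17 in every group from equal RNA inputs, so normalisation is neither creating nor hiding the differences in fibronectin.

Subtracting the β-actin Ct from the fibronectin Ct gives a ΔCt of 6 for both vehicle groups, 3 for control oligonucleotide plus TGF-β1, and 4 for mimic plus TGF-β1.

With the control oligonucleotide, stimulation gives a ΔΔCt of 3 − 6 = −3, and therefore an induction of 2³ = 8. With the mimic, ΔΔCt is 4 − 6 = −2, giving an induction of 2² = 4. The identical vehicle values indicate that the mimic has no detectable effect on basal expression, so both inductions start from the same baseline.

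Comparing the two stimulated groups directly gives a ΔΔCt of 4 − 3 = 1 and a relative expression of 2⁻¹ = 0.5. Error estimates and statistical tests should use the ΔCt values from the three independent experiments.

The student should report that TGF-β1 induces fibronectin mRNA about 8-fold with the control oligonucleotide and about 4-fold with the mimic, and that the mimic lowers fibronectin mRNA in stimulated cells by about 50%.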